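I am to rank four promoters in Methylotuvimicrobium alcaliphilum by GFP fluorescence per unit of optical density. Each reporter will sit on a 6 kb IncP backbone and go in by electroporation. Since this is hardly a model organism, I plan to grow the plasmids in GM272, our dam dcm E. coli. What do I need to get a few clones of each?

GM272 is the wrong default. A plasmid that transforms this organism from TOP10F gives no colonies from GM272, or even from a host missing only Dcm, probably for lack of methylation. I need TOP10F preparations, cells washed in sterile Milli-Q water, 1 µg per pulse at 1.8 kV in 1 mm cuvettes, and 12 hours of recovery. My reporters might behave differently, so I'll run one from both hosts in triplicate, including a no-DNA control and plating everything. Unless GM272 consistently wins, all four will come from TOP10F.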